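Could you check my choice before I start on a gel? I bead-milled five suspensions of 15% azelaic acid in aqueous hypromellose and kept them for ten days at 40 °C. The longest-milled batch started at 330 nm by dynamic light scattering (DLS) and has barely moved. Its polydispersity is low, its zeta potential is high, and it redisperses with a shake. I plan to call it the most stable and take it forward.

Ranking on those readings could promote a batch that has already recrystallised. Fine particles dissolve and feed micron-sized needles, especially when warm, so your favourite may be the most vulnerable. DLS can miss sparse needles, while zeta potential and redispersion address only aggregation and caking.

Examine each batch, redispersed and undiluted, by optical microscopy at 200× and 500×. Check fresh preparations, then repeat after ten days sealed at room temperature and 40 °C. Reject any with needles longer than 2 µm, whatever DLS shows, and rank only those that remain.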